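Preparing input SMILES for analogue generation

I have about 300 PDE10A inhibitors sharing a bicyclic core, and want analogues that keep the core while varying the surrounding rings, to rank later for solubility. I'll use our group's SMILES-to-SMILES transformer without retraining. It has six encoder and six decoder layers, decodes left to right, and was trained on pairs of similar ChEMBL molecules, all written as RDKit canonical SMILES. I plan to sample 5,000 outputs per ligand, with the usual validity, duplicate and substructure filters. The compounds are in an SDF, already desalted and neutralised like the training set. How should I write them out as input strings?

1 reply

The choice comes down to canonical strings, randomised strings, or strings rooted so that the core comes first, and it depends on what your model has learned to read.

Putting the core first sounds attractive with a left-to-right decoder, and it would matter if you were handing a decoder-only model a prefix to complete. Here, though, the input goes to an encoder that sees the whole string, and the decoder starts its output from scratch while attending to all of it. Moving the core to the front locks nothing in place, and it gives the model an atom ordering it probably never met in training.

The best argument against canonical strings is that changing a peripheral ring can change the traversal, so your shared core may be spelled differently across the series, or be split up by branches. Could that stop the model preserving it? The same thing happened throughout its ChEMBL training pairs, so it has already had to deal with such rearrangements. Some outputs will lose the core anyway, since similar molecules need not share one, but your substructure filter works on molecular graphs and will sort them correctly however they are written.

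That leaves diversity. Sampling 5,000 times from one string will produce duplicates, and randomised inputs can broaden the output of a model trained on them. Yours saw only canonical ones, so any extra variety could well come from misreading the parent, at the expense of core retention. With 300 starting compounds and 1.5 million samples, you can afford plenty of repeats and should still have a substantial pool to rank.

Write one ordinary RDKit canonical SMILES per compound. Read the SDF with Chem.SDMolSupplier, call Chem.MolToSmiles on each molecule, and pass the results through the model's existing tokeniser. Your salt and charge handling already matches the training set, so I'm very sure this is the right input for the job.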